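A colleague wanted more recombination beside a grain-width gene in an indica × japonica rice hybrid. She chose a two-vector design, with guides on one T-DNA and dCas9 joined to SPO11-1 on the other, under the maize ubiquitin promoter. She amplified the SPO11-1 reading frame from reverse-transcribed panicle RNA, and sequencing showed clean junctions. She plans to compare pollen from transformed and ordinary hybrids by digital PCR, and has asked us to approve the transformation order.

Rebuild the fusion with genomic SPO11-1, introns included, before ordering. Under this promoter, a cDNA fusion can be perfectly in frame yet fail to restore fertility to rice spo11-1 mutants, so expect little or no stimulation from it. Delivering the guides separately does not fix that. Lost splice forms and intron-dependent expression are possible but unproven explanations.

Transform callus from a spo11-1 heterozygote's seeds, identify homozygous mutant regenerants, and compare their seed set with dCas9-only controls. Confirm intact fusion protein in anthers, since released SPO11-1 could also rescue. Then screen many hybrid events for full-length protein, each guide and target binding.

Add mixed pollen from the two parents to the PCR run. Its recombinants are all false, and they can be as frequent as real ones in a hybrid. Using recombinants per genotyped nucleus, calculate (test − mixture)/(control − mixture). Report the raw ratio too, and propagate uncertainty from all three counts.

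Evidence for stimulation is thin and differs among laboratories, so she should retest any increase in progeny still heterozygous across the region.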